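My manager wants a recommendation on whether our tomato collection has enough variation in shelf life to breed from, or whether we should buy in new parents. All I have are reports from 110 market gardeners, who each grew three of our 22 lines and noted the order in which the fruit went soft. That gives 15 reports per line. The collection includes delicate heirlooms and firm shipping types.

The purchase hinges on the genetic standard deviation (SD), and these reports could make a diverse collection look narrow. If shipping types almost always outlast the rest and heirlooms almost always soften first, I have few reversals to tell me by how much. Their estimates get vast variances and negligible weight, which lowers the fitted SD. We might buy variation we already own.

This danger is greatest when genetic SD is around twice residual SD or higher, where I could need over 100 reports per line. Below that, about 30 are usually enough. I have 15, so I will work through it carefully.

I will start with a Thurstonian fit, using normal errors of variance one and a reference line set to zero, to get means m in residual SD units. Inverting the observed information gives their covariances. From those I will choose quasi-variances q to minimize Σ[log(qi + qj) − log Var(mi − mj)]² across all pairs.

Next comes the crucial look at q plotted against m. A gentle U is expected, while ends that shoot upward warn me of a low estimate even after convergence. I will note any line that always came first or last, since it has no finite mean. Excluding it would cut off a tail as well.

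Then I will use REML to fit mj = intercept + gj + ej, with g random and weights 1/q. Cullis heritability follows as 1 − v/(2 × genetic variance), v being the average prediction error variance of differences between lines. I will distrust anything under roughly 0.25, which may be overstated.

Finally, since the replication advice rests on a few simulated designs and supplies no universal correction, I will simulate ours. I will include true SDs well above my estimate, rank the values, repeat both fits, and tally bias and failures. If a wide spread could have produced my estimate, I will give my manager the line order and recommend gathering more reports before buying parents.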